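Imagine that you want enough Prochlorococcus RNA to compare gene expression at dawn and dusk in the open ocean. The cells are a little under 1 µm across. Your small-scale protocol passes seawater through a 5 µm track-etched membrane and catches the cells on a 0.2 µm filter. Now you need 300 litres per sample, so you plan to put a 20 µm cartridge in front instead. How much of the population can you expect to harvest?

You will be tempted to say all of it, since twenty is so much larger than one. But consider its relative, Synechococcus. Send a culture through a 20 µm cartridge and you end up with only half to two thirds of the cells. That holds for spun-bonded cartridges and for pleated ones. Use the much finer track-etched membrane and you get nearly all of them. Use 35 µm pleated polypropylene and you can get about nine tenths. You cannot read recovery off the label.

Prochlorococcus in dilute ocean water might fare better or worse, and a comparable loss could leave you short of RNA. So begin with the 35 µm cartridge and rehearse. Count the cells in real seawater by flow cytometry, pump the whole 300 litres through the complete rig at sampling speed, resuspend the harvest and count again. Divide total cells out by total cells in. Do that two or three times, with the membrane as your benchmark.

If the cartridge trails, go coarser and recount. Collect your dawn and dusk samples with the one that equals the membrane.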